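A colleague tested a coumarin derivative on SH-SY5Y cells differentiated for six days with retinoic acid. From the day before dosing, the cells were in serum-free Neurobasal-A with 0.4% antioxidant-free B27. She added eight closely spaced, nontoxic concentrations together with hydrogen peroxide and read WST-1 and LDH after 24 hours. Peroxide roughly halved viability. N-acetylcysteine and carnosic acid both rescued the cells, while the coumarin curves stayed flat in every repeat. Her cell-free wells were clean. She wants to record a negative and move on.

Her reading is sound. The negative that deserves a second look is one obtained only in DMEM with 1% serum. That medium can conceal protection that shows up when cells are moved a day ahead into Neurobasal-A with antioxidant-free B27, even with compound and peroxide added together. N-acetylcysteine gives no warning, because it works in either medium.

Her cells, however, were already in the Neurobasal formulation, so DMEM cannot explain the flat curves. Carnosic acid, whose effect is sensitive to the medium, also worked. Her close dose spacing makes it unlikely that she stepped over a narrow protective window, and the injury left ample room for rescue.

She should finish the usual analysis. For each readout, percent protection is 100 × (compound with peroxide − peroxide alone) / (vehicle − peroxide alone), reported with a confidence interval across independent repeats. The record should say that no protection was detected in these cells, in this medium, at this injury level. It should make no claim about primary neurons or other insults. She can then start on her next compound.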